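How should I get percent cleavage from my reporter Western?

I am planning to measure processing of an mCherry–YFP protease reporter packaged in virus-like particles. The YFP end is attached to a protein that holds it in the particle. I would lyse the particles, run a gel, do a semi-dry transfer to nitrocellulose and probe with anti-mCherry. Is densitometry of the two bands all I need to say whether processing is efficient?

Most people would divide the product signal by the total, P/(P + U), where U is the uncleaved band, and stop there. That only works if both species are recovered equally and give the same signal per molecule. With these reporters in particle lysates, anti-mCherry returns a cleaved fraction several times smaller than anti-GFP does. Material that looks about half cut by anti-GFP still gives a faint free mCherry band, so you could dismiss substantial processing as negligible.

Here is what I would do.

1. Put the same partly cleaved lysate in two lanes. Probe one with anti-mCherry and the other with anti-GFP, which recognizes YFP.
2. Calculate P/(P + U) for each lane from unsaturated exposures. Cutting produces the two fragments in equal numbers, so a much smaller mCherry value tells you that your setup has the discrepancy.
3. Permeabilize some particles and image mCherry release, even if the blots agree. Your anchor keeps uncut reporter inside, and no transfer is involved. For these reporters, release fits the higher, anti-GFP estimate better.
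4. Read anti-GFP and release together to judge the extent of processing, remembering that neither is an absolute standard.

If you must have an absolute number from the mCherry blot, try calibration first, although it is untested for these reporters. Run equal molar amounts of fully cleaved and uncleaved reporter beside your samples. Calculate k as the product signal of the cleaved standard divided by the signal of the uncleaved standard, then use P/(P + kU). This requires k to be constant. Don't substitute a factor from somebody else's blot.

Your uncorrected mCherry ratios are useful for broad trends across samples blotted the same way. For the question of whether processing is efficient, go by anti-GFP and release together.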